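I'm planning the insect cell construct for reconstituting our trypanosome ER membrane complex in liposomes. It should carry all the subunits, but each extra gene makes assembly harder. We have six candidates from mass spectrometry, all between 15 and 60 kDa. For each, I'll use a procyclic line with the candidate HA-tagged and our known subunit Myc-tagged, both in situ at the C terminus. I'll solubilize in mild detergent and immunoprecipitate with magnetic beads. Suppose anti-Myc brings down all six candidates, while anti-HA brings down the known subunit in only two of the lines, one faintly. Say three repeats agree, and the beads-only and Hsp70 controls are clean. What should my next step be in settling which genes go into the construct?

In each line, both pulldowns start from the same tagged proteins. If anti-Myc recovers an HA-tagged candidate, the tag evidently hasn't abolished its association, and the failure in the other direction needs a different explanation.

The easy decision would be to clone the known subunit and the two reciprocal partners. If that construct expressed well but never formed a working complex, I would suspect that a real subunit had been discarded because its HA tag was hidden. That is quite plausible here, though labs report mixed results on whether real subunits co-precipitate in only one direction. A short C-terminal tag can be buried against neighboring subunits or the detergent micelle, so the beads capture only unassembled protein, while the tag remains readable on a denaturing blot. A large free pool of candidate could produce a similar result. Three repeats would reproduce either bias, so I would neither exclude the four nor downgrade the faint one.

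Taking all six isn't justified yet, though. Your clean controls argue against sticky beads and general carryover, but soluble Hsp70 says little about ER neighbors traveling in incompletely dissolved membrane. An abundant bystander could show up with Myc while its own pulldown recovers very little of the known subunit. A bad HA antibody is unlikely, since it works well in one line.

Moving the tags would mean making more lines and might disrupt ER targeting, while further reciprocal pulldowns would retain the same ambiguity. You need to see whether each candidate sits in a discrete particle with the known subunit, without requiring its tag to be exposed in that particle.

I would next run blue native gels on detergent extracts from your six existing lines, followed by a denaturing second dimension and blotting for HA and Myc. Include one check, a Myc-depleted portion of each extract, to distinguish shared membership from coincidental migration. Put a gene in the construct if its protein has a peak that aligns with the known complex and falls upon Myc depletion, whatever its anti-HA result was. I am confident that cutting to two now would be premature, and moderately confident that this will settle the list, since a loosely bound subunit could detach in the gel.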